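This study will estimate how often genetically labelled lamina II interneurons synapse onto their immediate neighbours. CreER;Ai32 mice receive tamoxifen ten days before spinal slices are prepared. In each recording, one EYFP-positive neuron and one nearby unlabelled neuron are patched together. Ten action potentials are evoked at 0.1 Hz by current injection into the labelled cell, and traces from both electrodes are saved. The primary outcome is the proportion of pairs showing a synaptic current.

The standard analysis scores a silent target as unconnected, which goes wrong if the stimulus never fired the presynaptic neuron. That risk is serious when light drives Ai32 soon after tamoxifen, since photocurrents may need around three weeks to become large enough. In this design, however, the pipette supplies the stimulus and records each action potential. Ai32 serves only to identify cells, so opsin abundance does not determine whether they fire. The ten-day interval and standard scoring will therefore be retained.

For each pair, we will align sweeps to the presynaptic spike peak and average the postsynaptic current. A pair will count as connected when a response rises clearly above baseline noise with a short, consistent latency. Pairs with recorded spikes and no such response will count as having no detectable connection.

We will divide connected pairs by all pairs tested and give a confidence interval that accounts for clustering within animals. The estimate will apply to nearby cells in slices, where some axons are cut. No photocurrent calibration is required.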